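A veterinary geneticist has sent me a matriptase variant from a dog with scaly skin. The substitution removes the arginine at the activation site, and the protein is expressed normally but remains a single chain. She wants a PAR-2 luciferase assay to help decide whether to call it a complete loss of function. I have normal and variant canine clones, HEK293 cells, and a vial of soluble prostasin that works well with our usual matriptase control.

That vial could make me misclassify the allele. Uncleavable matriptase can remain at background with soluble prostasin while signaling about normally when active prostasin is anchored in the same cells. My usual control would respond and give me no warning. The essential choice is therefore to deliver prostasin as a full-length plasmid with its anchoring signal intact.

1. I will plate 250,000 HEK293 cells per coated well in a 24-well plate and wait 24 hours.
2. I will transfect prostasin, matriptase, HAI-1 and PAR-2 at 100 ng each, serum response element firefly reporter at 50 ng, and Renilla at 20 ng. HAI-1 must not vary, because it suppresses constitutive signaling and favors cleaved matriptase as its target.
3. Beside the two canine clones, I will include human wildtype, zymogen-locked R614Q, catalytically dead S805A and no matriptase. Each gets active prostasin, inactive S238A prostasin or empty vector.
4. I will replace the medium at 18 and 48 hours, starve the cells of serum overnight, and measure both luciferases.
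5. I will divide every firefly/Renilla ratio by the no-matriptase ratio from its own prostasin group.
6. Wildtype and R614Q should respond with active prostasin, while inactive and lone proteases stay low. If R614Q fails, I will fix the assay before scoring the dog's variant.
7. Since induction may be modest, I will confirm it in fibroblasts using alkaline phosphatase-tagged PAR-2. At 48 hours after transfection, I will wash, collect medium for four hours, and strip the remaining tag with 10 nM trypsin for 20 minutes. The score is released divided by stripped activity, normalized to empty vector. Wildtype may act without prostasin here, but R614Q should need it.

The delivery effect is established for only one mutant in overexpressing cells, so this variant needs its own result. A positive would argue against complete loss of function, without identifying which protease cuts PAR-2 or proving the allele harmless.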